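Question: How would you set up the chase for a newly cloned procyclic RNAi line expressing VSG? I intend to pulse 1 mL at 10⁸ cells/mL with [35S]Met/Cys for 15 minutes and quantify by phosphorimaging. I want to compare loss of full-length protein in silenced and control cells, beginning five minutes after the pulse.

Best answer: Sampling that early demands an abrupt stop, and partial measures can leave surprising amounts of function. Trimming one residue from the yeast proteasome's Rpt2 docking tail leaves the complex apparently stable, possibly through surviving contacts, whereas removing three weakens it.

The partial measure here would be dilution alone. Some lines like yours go on incorporating label for up to 30 minutes, obscuring the very loss you want.

Add 9 mL of warm complete medium already containing cycloheximide, treating both cultures identically. Beforehand, test 10–100 µg/mL final against no drug, totaling cellular and released VSG at 0, 5, 10, 20 and 30 minutes. Use the smallest dose that prevents a rise, or none if dilution already does.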